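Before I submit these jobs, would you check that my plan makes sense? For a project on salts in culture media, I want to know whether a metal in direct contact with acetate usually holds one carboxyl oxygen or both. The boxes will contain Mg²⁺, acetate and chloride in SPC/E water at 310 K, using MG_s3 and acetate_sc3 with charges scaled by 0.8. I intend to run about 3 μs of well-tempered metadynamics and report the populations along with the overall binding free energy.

Your plan is sound. The trouble with 0.8 in this family of parameters arises with Ca²⁺, which it underbinds, so that a comparison between the metals falsely favors magnesium. Your only metal is Mg²⁺, whose acetate affinity is acceptable at 0.8 in exactly this setup. You have no reason to change the factor.

Bias both the distance from magnesium to the carboxyl carbon and its water coordination, since magnesium exchanges its waters slowly. A coordination switching radius of 0.275 nm is suitable. Look for repeated passages between contact, solvent-shared and separated states, and check that bound oxygens sit near 0.21 nm from the ion.

After reweighting, count frames with a metal–carbon distance below 0.4 nm as bound, and sort them by whether one or two carboxyl oxygens touch the metal. Use block averages for the uncertainties. Correct the binding free energy for standard volume and ionic strength, and state how you treated solvent-shared pairs.

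Go ahead and submit the jobs at 0.8.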